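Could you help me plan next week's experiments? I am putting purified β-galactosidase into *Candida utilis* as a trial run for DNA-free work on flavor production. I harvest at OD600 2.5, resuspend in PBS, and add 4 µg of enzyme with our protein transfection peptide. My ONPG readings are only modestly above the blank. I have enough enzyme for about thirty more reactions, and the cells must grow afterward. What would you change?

Activity delivered by Xfect is about the same in intact *C. utilis* as in spheroplasts, despite the enzyme's size. I would therefore spend none of your reactions on wall digestion. Change the buffer above all, and harvest earlier. Together these may double or nearly triple your signal.

Dilute into fresh YPD and collect below OD600 1. Wash into 10 mM MES, pH 6.0, with no added salt, aiming for 4 × 10⁷ cells/mL. Give your 4 µg half an hour with Xfect at room temperature, then an hour with the cells at 30°C. After a PBS wash, recover the portion you want to grow in YPD for 30 minutes at 30°C.

Clear surface enzyme from the remainder using 1% trypsin in PBS for five minutes at 37°C. Wash, lyse, and read OD420/(minutes × assay mL × OD600) against standards.

These conditions come from just one strain, so try both buffers at early and mid-log phase. Triplicates with and without peptide will take 24 reactions. Use the leftover enzyme to check whether either buffer changes its activity directly.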